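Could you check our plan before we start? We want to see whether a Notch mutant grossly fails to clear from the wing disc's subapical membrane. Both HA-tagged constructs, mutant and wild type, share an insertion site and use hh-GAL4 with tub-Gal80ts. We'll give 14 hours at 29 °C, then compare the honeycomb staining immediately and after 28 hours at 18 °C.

Whenever a chase follows a timed induction, I ask where the protein will be when it begins, since the first cells can respond well before a tissue stains strongly. Here two hours already labels separate cells, probably those escaping repression earliest, with Notch still in perinuclear endoplasmic reticulum. That is the pulse for tracing outward transport in single cells, and a long one would obscure those first steps.

You, though, need a loaded membrane. About 14 hours produces the honeycomb, and about 28 hours of chase suits its clearance. Keep both times, image the two genotypes with identical settings, and run it as written.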